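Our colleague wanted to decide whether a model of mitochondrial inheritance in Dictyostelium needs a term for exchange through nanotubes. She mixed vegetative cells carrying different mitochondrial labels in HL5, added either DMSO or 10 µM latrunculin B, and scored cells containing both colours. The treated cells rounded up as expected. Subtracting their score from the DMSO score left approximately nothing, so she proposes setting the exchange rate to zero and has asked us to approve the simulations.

The subtraction cannot justify that rate. Latrunculin B at this dose multiplies Dictyostelium nanotubes by roughly 25, and the induced tubes can contain mitochondria. Her background may therefore include the very exchange she wants to model. Rounded cells can remain connected, possibly through microtubule-supported tubes, and changing to latrunculin A would not solve this.

She should repeat the assay with two additional treatments: 50 µM cytochalasin D alone and together with 10 µM latrunculin B. All four need equal DMSO and 20–60 minutes at 22 °C, with the drugs retained afterwards. Using live z-stacks, she should count suspended connections among about 1,000 cells per treatment across three independent repeats.

If latrunculin produces many tubes and both cytochalasin treatments leave virtually none, she can subtract transfer in cytochalasin alone from transfer in DMSO. This gives a cytochalasin-sensitive component, which could also reflect engulfment or motility. Its link to tube traffic remains unproven, so she should film mitochondria crossing before assigning it to nanotubes in the model.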